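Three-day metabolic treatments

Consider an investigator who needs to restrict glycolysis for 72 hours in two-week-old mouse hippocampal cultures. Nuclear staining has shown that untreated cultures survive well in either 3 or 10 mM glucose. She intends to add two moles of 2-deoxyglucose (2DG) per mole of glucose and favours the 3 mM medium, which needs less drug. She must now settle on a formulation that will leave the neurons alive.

The richer medium is the safer starting point. At one glucose to two 2DG, death tends to increase as both concentrations fall, even at glucose levels harmless on their own.

Simple competition suggests why. Flux follows v = Vmax × G / (Km + G + Km × D/Ki), where G and D are glucose and 2DG concentrations, and Km and Ki are their half-saturation constants. Dilution shrinks every term except the lone Km, which is millimolar for transporters. Flux therefore drops, perhaps below what survival requires. This explanation remains untested, and sparse evidence makes local titration necessary.

Prepare glucose/2DG mixtures of 10/20, 6/12 and 3/6 mM, alongside each glucose level alone and controls substituting mannitol for 2DG. In several independent preparations, score the fraction of Hoechst-stained nuclei that take up propidium iodide at 72 hours. Retain a mixture that matches its control, confirm survival at 96 hours, and verify that it lowers NADH/NAD+ after roughly two hours. Where death is excessive, try additional glucose, since further dilution is likely to worsen it.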